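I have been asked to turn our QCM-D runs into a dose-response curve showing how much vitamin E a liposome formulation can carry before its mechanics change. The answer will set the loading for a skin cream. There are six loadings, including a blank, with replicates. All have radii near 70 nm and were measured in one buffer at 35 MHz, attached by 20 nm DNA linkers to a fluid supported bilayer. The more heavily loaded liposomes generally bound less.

The choice of vertical axis will decide this curve. Binding falls with dose, and for tethered spheres ΔD/|Δf| rises about 10% whenever binding halves. I could therefore draw a convincing dose response from coverage alone and set the loading limit too low. Extrapolated intercepts would inherit the trend, since hydrodynamic interactions keep the ratio from settling even on sparsely covered surfaces.

I should plot the prefactor from ΔD = a|Δf|^β against loading. Normally β is about 0.85, but my anchors can diffuse in the bilayer, and support for that case is thin. I must check it myself.

After zeroing on the linker-bearing bilayer, I will bin the clean part of every binding trace and regress ln ΔD on ln |Δf|. If one slope describes them all, I will fix it and obtain each ln a by averaging ln ΔD − β ln |Δf|, confirming stability over a common window. Otherwise, my axis becomes ΔD at a frequency shift every run reaches.

I will flag the loading where that measure departs from the blank beyond replicate variation.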